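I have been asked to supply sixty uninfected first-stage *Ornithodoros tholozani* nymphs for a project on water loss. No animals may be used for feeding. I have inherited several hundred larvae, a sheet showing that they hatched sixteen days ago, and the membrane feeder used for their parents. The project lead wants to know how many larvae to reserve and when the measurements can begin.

Larvae of this species feed poorly through membranes, apparently because they are too small to attach, yet they will engorge while lying in blood. If I rely on the parents' feeder, I may have no nymphs to deliver.

So I will immerse them overnight in a 35°C water bath, five per 1.5 mL conical tube with 100 µL of heparinized bovine blood. Mine are within the 14–32 day window. I need blood no more than a week old, with a negative *Borrelia* PCR.

Next morning I will remove the blood, rinse three times with phosphate-buffered saline and dry them on tissue. Fed larvae go singly into ventilated tubes, in darkness at 25°C and 80% relative humidity. The others get another chance next week.

Perhaps only a third will both feed and moult, so I will reserve about two hundred. The ideal immersion time is unknown, and I want nymphs from a few timed tubes before promising a date. I should also mention that effects on later behaviour are unknown.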